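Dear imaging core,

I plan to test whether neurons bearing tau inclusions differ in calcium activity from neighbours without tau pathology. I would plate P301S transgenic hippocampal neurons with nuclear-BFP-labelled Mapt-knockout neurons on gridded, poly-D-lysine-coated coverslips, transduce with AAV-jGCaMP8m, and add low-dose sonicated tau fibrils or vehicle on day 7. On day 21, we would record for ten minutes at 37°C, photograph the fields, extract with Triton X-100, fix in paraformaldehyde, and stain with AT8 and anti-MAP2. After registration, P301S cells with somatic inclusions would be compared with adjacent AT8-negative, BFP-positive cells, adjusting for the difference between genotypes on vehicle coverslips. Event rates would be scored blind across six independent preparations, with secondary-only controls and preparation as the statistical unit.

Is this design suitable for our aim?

Your comparison depends on assigning both a genotype and an inclusion status to each recorded neuron, so it helps to follow the labels through the protocol.

Extracting with Triton before fixation sensibly removes soluble tau, which could otherwise give AT8 staining without true inclusions. However, it also releases other soluble proteins, including those in the nucleus. BFP carrying only a nuclear localisation signal is likely to wash out, whereas a histone fusion should largely remain. You do not specify an anchor, or say that the live photographs include the blue channel. If BFP is lost, knockout neurons will look like P301S neurons without inclusions, since both will be AT8-negative. You would then be unable to identify your comparison cells, or separate the genotypes on vehicle coverslips. Secondary-only controls would not guard against this.

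Extraction will also remove jGCaMP8m, but the recordings are complete by then. Some MAP2 signal and some cells may be lost, although the grid and photographs should let you register the survivors and recognise the gaps. Calcium buffering by the indicator applies to both genotypes and gives no clear reason to alter the design.

Tau deletion can itself change excitability, but your vehicle adjustment addresses that baseline difference, and knockout neighbours have the advantage of lacking endogenous tau to seed. Shared network bursts could narrow differences between adjacent cells, which limits what a null result means without invalidating the comparison. Residual fibrils are unlikely to be mistaken for inclusions if they are unphosphorylated recombinant tau, which AT8 does not recognise.

I would proceed with one change: capture BFP in every live field immediately after the calcium recording, including on vehicle coverslips, and assign genotype from those registered images. I am fairly confident that relying on BFP after extraction risks losing your reference population unless the label is anchored to chromatin. With identity recorded beforehand, the design should suit your aim.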